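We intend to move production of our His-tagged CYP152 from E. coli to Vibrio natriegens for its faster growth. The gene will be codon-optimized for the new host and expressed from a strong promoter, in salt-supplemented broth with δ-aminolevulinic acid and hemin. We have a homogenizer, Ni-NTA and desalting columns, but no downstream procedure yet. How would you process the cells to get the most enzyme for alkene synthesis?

Rare codons are what most people ask about with a new host, and your gene design already covers them.

I would look at the two separate tasks you're giving the cells, making a great deal of protein and putting a cofactor into it. Success at the first says little about the second, even with the raw materials provided. A column that grips a tag then collects the protein whether or not the second task was done.

In E. coli, around half of an overexpressed CYP152 can lack heme despite your two supplements plus ferrochelatase and chaperones. The cause is unknown, so I can only suspect the same in Vibrio. If it happens, you'll get little alkene per milligram and may abandon a perfectly useful host.

Enzyme from E. coli can be brought to roughly 75% occupancy by adding hemin to the lysate, which yields about 50% more holoenzyme. Build your first small preparation around testing that step. Homogenize in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, and spin. Add polyethylenimine to 0.1%, spin again, and measure total protein. Purify an untreated aliquot at once. To the rest, add 0.02 mg hemin per mg of protein and mix gently for 16 hours, ideally at 4 °C away from light. Remove the precipitate before Ni-NTA and desalting, which will clear the surplus hemin. Keep the incubation if it improves both heme per enzyme and the total activity recovered per milliliter of lysate.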